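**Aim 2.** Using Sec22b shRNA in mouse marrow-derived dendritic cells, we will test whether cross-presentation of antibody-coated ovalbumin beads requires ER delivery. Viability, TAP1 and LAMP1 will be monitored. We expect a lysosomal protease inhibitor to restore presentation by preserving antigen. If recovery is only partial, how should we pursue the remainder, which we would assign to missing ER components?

**Colleague's comment.** Assigning the remainder assumes that you know everything the intervention breaks. A shared part can support more processes than the repair covers. In bacteria, one small-RNA mutation can disrupt two pairing sites on a messenger, so fixing one leaves a misleading failure. There a real interaction gets rejected, whereas here ER delivery would inherit all the unrepaired damage.

Sec22b knockdown can nearly eliminate storage endosomes marked by IRAP and syntaxin 6 despite normal ER and lysosome staining. IRAP loss on its own accelerates phagosome maturation and impairs cross-presentation. IRAP also trims peptides, which protecting antigen wouldn't replace, so it is a plausible though untested source of your remainder.

Next, image both markers with Sec22b at identical settings in knockdown and non-targeting cells, and plot each against residual Sec22b per cell. If they are depleted, measure phagosomal calnexin and maturation beside IRAP-knockout cells. Don't substitute an IRAP inhibitor, which lowers presentation without detectably altering maturation.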